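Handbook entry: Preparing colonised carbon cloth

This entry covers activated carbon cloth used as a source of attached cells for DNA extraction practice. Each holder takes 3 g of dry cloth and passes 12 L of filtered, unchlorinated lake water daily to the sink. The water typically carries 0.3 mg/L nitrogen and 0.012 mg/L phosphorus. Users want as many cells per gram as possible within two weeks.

1. Work out what the water delivers over eight days, using concentration × flow × time ÷ dry mass. Here each gram receives 9.6 mg nitrogen and 0.38 mg phosphorus. Low concentrations add up under flow.

2. Compare this with 1.2 mg nitrogen and 0.26 mg phosphorus, a generous allowance for 10 mg of substrate carbon. If supply falls far short, raise the flow.

3. With supply covered, feed the cloth sucrose, which can produce several times more biofilm than LB. Do not choose by flask tests, since their minerals run out and make LB look better.

4. Shake each gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours. Check that dissolved organic carbon falls, because only adsorbed sugar survives rinsing.

5. Rinse briefly, start the flow and collect around day eight. Waiting longer usually loses biomass.

6. Initially, run LB-treated and untreated cloth alongside, sonicating and counting all samples identically. This guidance rests on granules in one groundwater, so cloth in lake water needs confirming.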